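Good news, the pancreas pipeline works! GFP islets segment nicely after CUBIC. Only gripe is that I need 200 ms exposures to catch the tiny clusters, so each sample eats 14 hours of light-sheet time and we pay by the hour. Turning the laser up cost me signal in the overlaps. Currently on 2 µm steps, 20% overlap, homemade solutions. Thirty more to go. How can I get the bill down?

Your biggest easy saving is probably the z step. Even a single islet cell is about 10 µm across, so 4 to 5 µm steps should still catch tiny clusters, provided the sheet is about that thick. Test it for free by dropping every other plane from an existing dataset and comparing counts and volumes in the smallest size class.

Next, try 2 × 2 binning with 50 to 100 ms exposures at your current laser power, provided the binned pixels stay below about 3 to 4 µm. Reduce overlap to 10%, which saves about a fifth of the tiles and exposes less tissue twice, and skip empty tiles.

Together, 4 µm steps, 100 ms and 10% overlap would take 14 hours to about three, plus some stage and readout overhead. Halving the planes also halves the light dose, so a modest laser increase may become tolerable.

Since the solutions are homemade, try 1% (w/w) EDTP (Quadrol, not EDTA) in the final matching solution and any mounting gel or aqueous imaging bath. It can brighten GFP, perhaps enough to trim exposure by a quarter, and modestly slow bleaching in the overlaps. The gain in pancreas is uncertain, so compare spare pieces with and without it. Check the final matching solution's pH and refractive index against the recipe. GFP needs it alkaline, and an index mismatch blurs small objects. Use fresh batches and stagger clearing so that samples spend equal time in it.

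Validate on one pancreas, running the fast settings first and the originals on a subregion, then fix the recipe and settings for all thirty. If tiny clusters drop out, scan whole organs quickly and estimate that size class from systematically sampled slow tiles.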